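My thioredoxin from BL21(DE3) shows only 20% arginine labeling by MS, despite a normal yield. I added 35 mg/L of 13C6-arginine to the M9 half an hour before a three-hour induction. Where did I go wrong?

Most likely you added too little arginine. Although it inhibits its own synthesis, at 35 mg/L the cells can still make most of theirs from unlabeled glucose, giving normal yield but poor labeling. Incorporation tends to stay low up to about 40 mg/L and then rise steeply, so you need roughly twice what a biomass calculation suggests. That threshold may not hold in every setup, so check it in yours.

Next time, add 100 to 120 mg/L of free arginine (1.2 times that for the hydrochloride) 30 minutes before induction at an OD600 of about 0.6, and keep the three-hour expression. Try 50 mL first, alongside one at 200 mg/L, taking samples before induction and at one and three hours for a gel and MS. The results should separate the causes:

- If labeling starts high and falls, arginine is running out. Add another 100 mg/L halfway through, and keep ammonium plentiful, since nitrogen limitation promotes arginine breakdown.
- If there is a clear thioredoxin band before induction, leaky expression is making unlabeled protein. Use pLysS or include the label from inoculation.
- If labeling is low throughout at both doses without leakage, look for unlabeled arginine from casamino acids or LB carryover. Grow the starter in M9 too.

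If it remains poor, use an arginine auxotroph, such as an argH deletion strain, with label present throughout growth.

Measure incorporation on a tryptic peptide if you can. E. coli thioredoxin has only one arginine, so the 6 Da shift is hard to quantify within the intact protein's isotope envelope.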